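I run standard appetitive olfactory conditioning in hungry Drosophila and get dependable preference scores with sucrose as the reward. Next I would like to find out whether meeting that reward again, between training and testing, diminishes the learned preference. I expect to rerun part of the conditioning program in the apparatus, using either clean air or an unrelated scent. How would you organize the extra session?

Hold it in agar vials matching the flies' housing, and leave out the scent. Both of your options risk a false negative, because the preference survives sugar delivered in the maze or alongside a novel odor. Three hours after conditioning, allow five minutes on dried sucrose paper, or plain paper for controls. Rehouse without sugar and test at six hours. Use vials even if you also train in vials, since matching the training context does not decide the outcome. Evidence comes from one laboratory, so check any substitute container against housing vials.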